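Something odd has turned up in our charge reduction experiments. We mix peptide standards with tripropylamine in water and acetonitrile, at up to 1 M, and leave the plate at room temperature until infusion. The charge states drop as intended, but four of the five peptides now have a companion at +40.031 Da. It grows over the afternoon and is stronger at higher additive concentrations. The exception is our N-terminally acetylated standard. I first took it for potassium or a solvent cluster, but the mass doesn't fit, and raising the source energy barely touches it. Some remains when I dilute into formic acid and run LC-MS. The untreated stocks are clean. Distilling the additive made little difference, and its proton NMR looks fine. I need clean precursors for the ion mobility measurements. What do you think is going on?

This is very likely propionaldehyde in the tripropylamine condensing with your peptide N-termini. That adds 40.031 Da as an imine, which may cyclize to an imidazolidinone. It can partly survive acid and needs a free amine, explaining the protected acetylated standard. At 1 M amine, a 0.05% impurity is 500 µM, easily missed by routine NMR, and even new or distilled amine can carry enough.

I would proceed in this order:

1. Confirm it by MS/MS, expecting shifted b ions and unshifted y ions. Spiking a spare aliquot with about 1 mM propionaldehyde should boost the same peak.
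2. Scavenge the aldehyde by mixing n-propylamine into the tripropylamine solution at 7 to 9 mol% (70 to 90 mM for 1 M). Wait 20 minutes at room temperature before adding peptide. Compare no additive, untreated and pretreated additive over an afternoon. Only untreated should give the adduct. Check that charge reduction still suits you.
3. Remake samples from clean stocks, since acid won't reliably reverse it. Prepare the aqueous amine daily, find the lowest effective concentration, starting around 10 mM, and mix cold just before infusion.
4. If adducts persist, add the amine through a tee just before the emitter, cutting contact to seconds, or as vapor at the source. You could also try 10 to 50 mM imidazole, although it may reduce charge less. Triethylamine can cause the same problem at +26.016 Da.

Meanwhile, quadrupole selection of the unmodified precursor before the mobility cell, if your instrument allows it, should give usable data. Check that its arrival time profile matches between fresh, aged and pretreated mixtures.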